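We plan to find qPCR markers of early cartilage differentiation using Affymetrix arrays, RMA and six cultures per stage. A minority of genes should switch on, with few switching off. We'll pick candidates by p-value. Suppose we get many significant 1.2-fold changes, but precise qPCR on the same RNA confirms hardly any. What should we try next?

Small, consistent differences confined to one platform point toward its processing. When real change goes chiefly one way, standardizing whole samples probably nudges unaffected measurements by an amount tied to their brightness. Your newly activated genes could set this up, and choosing by p-value would then favour quiet genes with a reproducible nudge, which are useless as markers.

Before ordering more primers, look for intensity-dependent skew, which can persist through RMA and account for most modest hits. Plot the log2 difference between stages (M) against the average (A), and see whether the failed candidates follow a bend.

If the plot bends, prune the non-control probe sets to one set of 5,000 in four equal steps, re-ranking each time and removing those least stable in rank across all arrays. Fit lowess (span 0.25) to their M and A for each array against a trimmed-mean reference. Subtract each curve from its whole array, retest, and choose candidates again.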